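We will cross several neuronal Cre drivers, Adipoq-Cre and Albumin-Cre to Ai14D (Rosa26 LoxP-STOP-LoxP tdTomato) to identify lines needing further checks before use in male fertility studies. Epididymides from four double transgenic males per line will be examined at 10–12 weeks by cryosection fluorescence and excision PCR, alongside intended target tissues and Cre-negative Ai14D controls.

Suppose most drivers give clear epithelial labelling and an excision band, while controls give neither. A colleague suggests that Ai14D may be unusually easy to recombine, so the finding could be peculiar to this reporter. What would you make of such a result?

I would take the result as real, Cre-dependent recombination in the epididymis and flag every positive line for further checks before it is used in male fertility work. Your colleague's point does not change that decision.

The evidence fits together well. Fluorescence locates the event in the epithelium, and the excision band shows that the STOP cassette has actually been removed from DNA in the tissue. Cre-negative controls give neither, so spontaneous excision, reporter leak and autofluorescence do not explain it. The intended target tissues confirm that each cross works, and four males per line are enough to show that clear labelling is reproducible.

It is true that Ai14D recombines readily. Rosa26 is accessible, the loxP sites are close together, and a brief pulse of Cre can leave a permanent bright mark. A less responsive floxed allele might be deleted in fewer cells, or hardly at all. However, even an easy substrate needs Cre, so the labelled cells or their precursors must have contained active recombinase. To dismiss the finding, you would need to know that this activity is too weak to affect whichever allele you later use, and nothing here establishes that. Many conditional alleles also recombine efficiently.

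The purpose of the survey settles how much this matters. You are identifying lines that need checking, without claiming a deletion rate for any other gene, and a sensitive reporter suits that job. An unnecessary flag costs a little follow-up, whereas a missed one could lead you to attribute an epididymal sperm maturation defect to brain, fat or liver.

Report the positive drivers as showing epididymal recombination of Ai14D at 10–12 weeks. When one is paired with a gene of interest, the appropriate follow-up is to test that allele for excision and loss of expression in the epididymis.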